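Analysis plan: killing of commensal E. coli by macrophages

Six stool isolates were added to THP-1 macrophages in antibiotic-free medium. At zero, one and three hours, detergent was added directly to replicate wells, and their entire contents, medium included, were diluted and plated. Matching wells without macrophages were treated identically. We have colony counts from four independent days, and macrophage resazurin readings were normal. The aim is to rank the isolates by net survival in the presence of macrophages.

Divide each whole-well count by its starting count, normalize to the same ratio without macrophages, and rank the isolates on the log of that value, treating days as replicates.

A separate release measurement is needed when gentamicin stays in the medium, because bacteria that leave cells alive are then killed and appear cleared, even with normal host viability. These wells contained no antibiotic and nothing was discarded, so any bacterium that left a macrophage was still available for plating. The standard analysis will be used without adjustment.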